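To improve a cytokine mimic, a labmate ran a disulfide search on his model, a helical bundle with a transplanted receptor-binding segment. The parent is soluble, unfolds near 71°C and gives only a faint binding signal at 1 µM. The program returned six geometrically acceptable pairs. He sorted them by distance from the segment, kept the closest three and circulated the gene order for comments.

Most people would start with the closest pairs, reasoning that the rest is already folded. However, folded helices can sit askew, and a scaffold-only bridge across their far ends can outperform local bridges, improving affinity beyond tenfold. His filter may have removed the winner. I would order one such bridge between the helices flanking the segment, one junction pair, and one linking the segment to the remaining helix. This rests on few observations, so he should assay all three against the parent, rule out covalent dimers, and keep the tightest, slowest-dissociating binder.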